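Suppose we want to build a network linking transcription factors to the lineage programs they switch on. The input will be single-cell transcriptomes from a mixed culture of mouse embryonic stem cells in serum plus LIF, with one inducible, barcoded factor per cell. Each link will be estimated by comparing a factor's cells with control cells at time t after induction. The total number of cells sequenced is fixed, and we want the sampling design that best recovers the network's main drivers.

Undifferentiated cells multiply as exp(r × t). A potent factor slows division and increases death, lowering r by Δr, so its relative representation falls as exp(−Δr × t). Losing one doubling daily leaves half after one day and an eighth after three. Standard errors scale roughly as one over the square root of cell number, so that wait doubles them, and the main drivers lose detectable links. Their expression response already exists by 12–24 hours. Therefore, build the network from a harvest near 24 hours, after confirming that known factors respond that quickly in your cells.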